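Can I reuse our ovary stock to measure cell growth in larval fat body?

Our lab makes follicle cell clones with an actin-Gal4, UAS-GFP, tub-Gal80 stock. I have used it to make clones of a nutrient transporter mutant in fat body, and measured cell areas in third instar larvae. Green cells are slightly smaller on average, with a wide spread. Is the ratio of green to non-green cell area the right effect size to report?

That ratio will understate the growth defect if some green cells are non-mutant. With a quarter mislabelled, you lose about a quarter of the true difference.

In follicle cells, this combination can give GFP despite Gal80 from stage 6 onward, probably because the driver overpowers it. There you would score earlier or genotype independently. The evidence is slim, and no equivalent boundary follows for fat body, so test your tissue.

Raise otherwise identical larvae without FLP, matching age, temperature, preparation and microscope settings. Call their green fraction L and your experimental green fraction G. Roughly, the mutant fraction is m = (G − L)/(1 − L), and your measured difference is m/G of the real one, provided all mutants fluoresce and background labelling is equal.

If L is negligible beside G, report your ratio. Otherwise, repeat using loss of a ubiquitin-driven nuclear marker. Be gentle, because in ovaries dissection can leave normal-looking cells without marker or staining. Check for twin spots, and look for dark patches in similarly dissected larvae that cannot generate clones.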